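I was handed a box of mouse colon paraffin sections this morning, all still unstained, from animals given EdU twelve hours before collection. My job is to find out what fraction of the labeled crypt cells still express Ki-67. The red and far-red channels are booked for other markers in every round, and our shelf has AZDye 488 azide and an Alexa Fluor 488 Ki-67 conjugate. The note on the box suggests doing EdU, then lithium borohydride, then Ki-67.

That order assumes the bleach will empty the green channel. It would for the antibody, but clicked AZDye 488 stays bright even with repeat treatments. I would be photographing EdU twice and calling almost every labeled cell Ki-67-positive.

So I'll image Ki-67 first, give it 15 minutes in 1 mg/mL borohydride, and check at my EdU settings that the nuclei are dark. Then I'll click, since the reaction tolerates earlier bleaching, and match nuclei using the DNA stain. After that, I won't put anything else in green.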